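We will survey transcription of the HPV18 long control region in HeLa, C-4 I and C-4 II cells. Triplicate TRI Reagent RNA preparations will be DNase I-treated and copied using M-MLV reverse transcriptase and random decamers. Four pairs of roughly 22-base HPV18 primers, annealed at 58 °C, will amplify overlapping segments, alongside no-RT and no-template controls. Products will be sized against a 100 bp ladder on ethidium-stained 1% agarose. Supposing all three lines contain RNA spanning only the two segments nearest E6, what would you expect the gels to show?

All three lines carry integrated HPV18 with the control region upstream of E6 and E7. Random decamers copy RNA whether or not it is polyadenylated, so noncoding transcripts from this region should be represented. A segment will amplify only if cDNA spans both of its primer sites. RNA extending merely into the overlap with a neighbouring segment will therefore not produce that neighbour's band.

Unrelated cellular sequences could conceivably give misleading products. However, there are roughly 2 × 10¹³ possible 22-base sequences, against about 3 × 10⁹ bases in the human genome. Partial matches are commoner, but a false band would need two of them, facing each other on one cDNA, priming at 58 °C and separated by nearly the predicted distance. Even with the modest resolution of 1% agarose, that coincidence is unlikely for one pair and much less likely for two. Mispriming would more probably give faint, wrongly sized products.

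Residual integrated viral DNA is a more natural source of correctly sized bands, but DNase treatment and the no-RT controls address it. It would give products without reverse transcriptase, probably from the upstream segments as well.

The gels should therefore show a single band of the predicted size for each of the two segments nearest E6, in all three preparations from HeLa, C-4 I and C-4 II. The two more distant segments should give no specific band. All no-RT and no-template lanes should be blank, apart from possible primer-dimer below 100 bp. Intensities may differ between lines but will not be quantitative. Amplifying each line's genomic DNA would confirm that the negative primer pairs work. The pattern would show transcription of the E6-proximal control region, without identifying the strand or proving that one continuous RNA covers both segments.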